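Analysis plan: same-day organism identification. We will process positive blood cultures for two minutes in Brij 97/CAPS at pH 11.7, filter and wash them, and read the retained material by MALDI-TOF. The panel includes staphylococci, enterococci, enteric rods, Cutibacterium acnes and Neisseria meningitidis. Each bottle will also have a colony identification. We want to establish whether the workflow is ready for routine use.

Test buffer tolerance separately for every target species before pooling any results. This preparation can prevent identification of C. acnes, despite its thick wall, and often of N. meningitidis. Reportedly, the buffer lyses them and they are lost during filtration. Neither a representative Gram-positive organism nor high overall agreement can therefore validate the panel.

Seed each species into bottles containing blood, under appropriate containment, with Escherichia coli as the positive control. Confirm that colonies identify, then tabulate agreement with subculture by species.

For repeated failures, treat equal portions of a blood-free suspension with buffer or saline, filter both and compare spectra. Calculate relative recovery as cells retained after buffer divided by cells retained after saline. Count microscopically, since dead but intact cells remain identifiable. If only the buffer portion fails, change the lysis chemistry. Longer exposure or stronger extraction will not restore lost material.

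Plan to identify C. acnes from anaerobic subculture of untreated broth. Evidence is limited and laboratories disagree, so let these local checks decide which species are approved.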